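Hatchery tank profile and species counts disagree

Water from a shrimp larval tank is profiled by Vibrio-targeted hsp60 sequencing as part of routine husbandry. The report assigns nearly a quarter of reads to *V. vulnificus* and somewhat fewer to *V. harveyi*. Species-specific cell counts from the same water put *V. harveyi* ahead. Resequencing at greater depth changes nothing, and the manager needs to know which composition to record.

**Likely cause:** The reads probably exaggerate *V. vulnificus*. At this level, expect its cell share to be about half its read share or slightly less, whereas *V. harveyi* can be somewhat underrepresented. *V. vulnificus*, like the similarly inflated *V. cholerae*, has hsp60 on each chromosome, and primers may also favor it. Extra depth only measures the distorted proportions more precisely.

**Confirmation:** Combine equal numbers of counted cells of the tank's main species, then extract and sequence them as usual. Unequal read shares reveal the bias. Do this locally, because the expected pattern is thinly documented and may differ, even in direction, with other primers or strains.

**Remedy:** Total the reads from both copies for each species. Divide its read share in the mixture by its cell share to obtain its efficiency e. Correct the tank's read shares r using p_i = (r_i/e_i) / Σ(r_j/e_j). Test this on uneven counted mixtures and record the corrected composition with the remaining error. Do not substitute a blanket division by two, because gene copies cannot explain all the differences among species.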